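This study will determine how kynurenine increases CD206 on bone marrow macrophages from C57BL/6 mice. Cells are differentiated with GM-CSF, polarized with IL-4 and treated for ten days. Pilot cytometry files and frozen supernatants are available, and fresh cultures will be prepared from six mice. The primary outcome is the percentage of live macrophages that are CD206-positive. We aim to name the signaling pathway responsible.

The primary analysis will test whether kynurenine must be converted to quinolinate. Macrophages can make this product during a ten-day culture, so comparing kynurenine with vehicle cannot implicate kynurenine's known target, the aryl hydrocarbon receptor (AhR).

Each mouse's cells will be divided among six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with or without the kynurenine 3-monooxygenase inhibitor UPF648. Within each mouse, we will calculate the following for both metabolites at day ten:

Effect lost = (metabolite − vehicle) − (metabolite with inhibitor − inhibitor alone).

We will report means and confidence intervals across mice. Mediation will be supported if kynurenine loses most of its effect while quinolinate keeps its own. Interpretation requires mass spectrometry of cells and medium confirming reduced quinolinate formation. A day-six sample will check whether quinolinate acts sooner.

Only then will we examine the proposed route, in which NMDA receptor activation removes Foxo1 and derepresses PPARγ. Receptor evidence is mostly pharmacological, so we will include knockdown and leave an AhR contribution open. Absent quinolinate production, or a response surviving verified inhibition, will redirect us toward direct signaling or another branch.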